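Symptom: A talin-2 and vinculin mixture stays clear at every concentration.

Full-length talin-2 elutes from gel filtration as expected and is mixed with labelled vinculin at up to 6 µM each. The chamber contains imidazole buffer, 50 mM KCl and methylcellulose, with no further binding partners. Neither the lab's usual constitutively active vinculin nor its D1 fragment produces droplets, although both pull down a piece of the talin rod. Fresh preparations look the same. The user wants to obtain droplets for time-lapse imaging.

Likely cause: Neither reagent can network autoinhibited talin. The usual active mutant, N773A/E775A, still has one of vinculin's two head–tail contacts. D1 binds but probably cannot connect talin dimers. A successful pull-down rules out neither problem.

Remedy: Work through these steps before raising the crowder concentration.

1. Sequence the vinculin plasmid. It should encode the full-length human protein with K944Q, R945Q and K1061Q as well as N773A and E775A. Add whichever are missing.
2. Verify that talin-2 retains its dimerisation domain.
3. Recalculate the final salt, including carryover from stocks, and aim for 50 mM KCl with 0.25% methylcellulose (4000 cP) at pH 7.5.
4. Premix the proteins, dilute, and repeat the titration, imaging after one hour at room temperature.

Confirmation: Expect round, fusing droplets that are lost when A50I is added to the mutant.

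Limits: The mutations are unnecessary if excess integrin β1D tail peptide is used to condense talin-2, because those droplets recruit wild-type vinculin. The two-contact requirement may also differ in other buffers.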